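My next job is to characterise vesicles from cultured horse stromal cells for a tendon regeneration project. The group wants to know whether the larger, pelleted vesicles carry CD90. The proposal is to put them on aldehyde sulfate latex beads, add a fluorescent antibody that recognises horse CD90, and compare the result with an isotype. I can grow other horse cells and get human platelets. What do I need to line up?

Above all, I need vesicles that cannot have inherited CD90. With human material on beads, CD90 antibody stains B-cell particles as well as stromal ones, so beating isotype proves little. I should expect that trouble in horse material and check for it. My bet is that antibody clings to particles without needing its antigen, though I wouldn't rule out debris or antibody clumps.

First I'll find at least two horse cell types and confirm that they lack CD90. With only one, I might pick a source that happens to stay clean. I'll prepare their vesicles exactly like the stromal ones, then stain equal amounts with the same antibody concentration. I'll add an isotype, antibody alone, and human platelet particles with CD41 antibody as a known positive.

Next come the beads. I'll block some empty ones and test each antibody on them. Glycine plus 5% bovine serum albumin can keep this control clean in small-vesicle work, so that's my first try. If they stay dark, I can couple and then stain as proposed.

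If they keep glowing, I'll give the reverse order a shot. I'd incubate 15 µg of vesicle protein, or 60 µg for platelets, in 100 µl PBS with 10 µl of titrated antibody for 15 minutes. I'd wash at 20,000 × g for an hour at 4°C and resuspend in 1 ml PBS. Then I'd add 1 µl of 4 µm beads, mix gently overnight at 4°C, and wash at 300 × g for 10 minutes.

Wrong-lineage staining survives that order, so the negative vesicles and antibody-only tube go through everything too. Aggregates might come down at 20,000 × g, and I'll look at those tubes before altering the wash.

I'll tell the group that CD90 is present only if stromal vesicles beat every negative in repeated preparations. Anything less goes down as no specific staining detected.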